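A step that removes unwanted material also removes whatever is bound to it. When wound fluid in urea alone is filtered to hold back large proteins, many small peptides fail to come through, probably because they stick to those proteins or the filter. The fluid then seems poorer in peptides than it is. What was measured is what escaped.

Consider a worked case.

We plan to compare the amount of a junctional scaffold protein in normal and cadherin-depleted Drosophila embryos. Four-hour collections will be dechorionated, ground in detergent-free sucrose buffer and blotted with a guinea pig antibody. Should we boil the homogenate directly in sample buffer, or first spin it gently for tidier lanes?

The spin corresponds to the filter, and membrane fragments to the retained proteins. If depletion frees scaffold from junctions, more could stay in the supernatant, suggesting a gain where there is none.

In flies this is a suspicion. In detergent-free worm homogenates, however, even 1,000 rpm can pellet a genotype-dependent share large enough to mimic a twofold loss. Boil the uncleared homogenate in SDS, therefore, and regard any spin as a fractionation. To test it, resuspend the pellet to the supernatant's volume and blot equal volumes beside the input. The two signals should sum to the input. Use cleared samples only if the pelleted share is negligible or equal in both groups.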